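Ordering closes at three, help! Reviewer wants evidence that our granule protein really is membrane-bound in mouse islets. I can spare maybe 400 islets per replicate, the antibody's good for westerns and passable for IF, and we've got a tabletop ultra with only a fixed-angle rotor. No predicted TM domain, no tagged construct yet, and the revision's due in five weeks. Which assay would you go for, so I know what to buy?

I'd do salt and carbonate extraction of total islet membranes, read by western. It suits your rotor and antibody, and avoids the losses of purifying granules. Order sodium carbonate, saponin, Triton X-114, OptiPrep, protease inhibitors, TCA and small ultracentrifuge tubes for your rotor (polypropylene, as alkali attacks polycarbonate). Get antibodies to VAMP2 as the integral control, GM130 as the peripheral control and GAPDH for cytosol, plus a mouse C-peptide ELISA to follow soluble granule contents. Avoid carboxypeptidase E and chromogranins as soluble controls, because they partly associate with membranes.

Expect roughly 100 to 200 µg of protein from 400 islets. Homogenise in 300 µL of cold HEPES-buffered 0.25 M sucrose and clear at 800 g for five minutes. Save some input, split the rest three ways and spin at 100,000 g for 45 minutes. Freeze-thaw the pellets in a little hypotonic buffer to open the granules, then extract in 200 µL of buffer, 1 M NaCl or fresh 0.1 M carbonate (pH 11.5) for 30 minutes on ice. Respin, TCA-precipitate the supernatants and load equal proportions. Take ELISA aliquots before the TCA, and add 0.1% saponin next time if C-peptide stays in the pellet.

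With no TM domain, your protein may well pellet in buffer and come off with salt or carbonate. That supports peripheral association, which is a perfectly good answer. Carbonate resistance suggests tighter binding, but dense cores and aggregates also pellet, so confirm either result by flotation. Load lysed membranes in 35% iodixanol beneath 30% and 5% layers and spin at about 200,000 g for three hours with gentle braking. A fixed-angle rotor is fine.

Triton X-114 partitioning is the fallback, and is better if you suspect a lipid anchor. Use IF with insulin only to support granule localisation, since it can't resolve membrane from core. Pilot everything on MIN6 or INS-1 cells next week if you can borrow some, leaving three weeks for three islet replicates.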